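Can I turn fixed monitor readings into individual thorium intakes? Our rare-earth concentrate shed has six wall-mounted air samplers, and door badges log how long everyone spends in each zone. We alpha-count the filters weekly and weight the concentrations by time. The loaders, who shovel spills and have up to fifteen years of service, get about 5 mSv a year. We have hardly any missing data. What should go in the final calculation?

Check your loaders' estimates against thorium in their urine or lungs before accepting them. Air-based figures can be several times too low, and a wall sampler can miss the cloud around a shovel however complete its record is.

Keep air sampling for everyone, but verify it. Compare the fixed monitors with personal heads validated for your measured activity median aerodynamic diameter. Seven-hole heads can read half the true value or less from 10 µm upward. Weigh filters and divide counts by (1 − P/100), where P ≈ 30.3L − 4.90L² + 0.283L³ and L is loading in mg/cm². Use arithmetic means, reconsider groups with a geometric standard deviation of 2.5 or more, and sample individual loaders repeatedly. Multiply by hours and by 1.7 m³/h for heavy work or 1.2 for light work. If the chain is in equilibrium, divide its alpha activity by six for thorium-232.

Then make the independent check.

1. Confirm detectability. Several years at 1 Bq/day gives roughly 0.2 mBq/day in urine and 20 Bq in the lungs. Urine ICP-MS detects 0.002–0.01 mBq/day, while lung methods need about 10–30 Bq. The signal must also exceed dietary background in unexposed controls.
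2. Collect several 24-hour urines per loader, since one is uncertain by a factor of about 1.6.
3. Run current ICRP models for 1 Bq/day over each loader's service, with Type S absorption, nose breathing and your particle size.
4. Divide the background-corrected result by that prediction. Compare this intake in Bq/day with air estimates covering the same period.
5. Vary size, mouth breathing and dissolution. Threefold slower dissolution more than doubles urine-based dose but barely alters lung-based intake, so get both measurements if possible.
6. If a gap persists, examine sampling, grouping and respirator use, and reassess that person. Uncredited respirators cannot explain higher bioassay results.

Whether corrected sampling closes the gap is untested, so rely on your own comparison and avoid imported correction factors.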